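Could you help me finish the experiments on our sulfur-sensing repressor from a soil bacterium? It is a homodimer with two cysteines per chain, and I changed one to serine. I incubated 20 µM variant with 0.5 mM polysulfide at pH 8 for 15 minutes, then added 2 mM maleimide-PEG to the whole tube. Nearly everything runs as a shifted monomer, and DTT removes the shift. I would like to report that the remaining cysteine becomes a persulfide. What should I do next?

Your mutation left a cysteine without its usual partner, so polysulfide may link it to the neighboring subunit. Labeling can sever that link, producing your reversible shift even if every chain was crosslinked. So far, you have evidence only of incorporated sulfur.

Divide a fresh reaction three ways: no additions, maleimide-PEG, and maleimide-PEG followed by excess DTT. Run non-reducing SDS-PAGE without boiling. In the first lane, measure the dimer's share of the combined dimer and monomer signal. If dimer dominates, report a probable labile sulfur bridge. If only monomer appears, report a persulfide or longer chain.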